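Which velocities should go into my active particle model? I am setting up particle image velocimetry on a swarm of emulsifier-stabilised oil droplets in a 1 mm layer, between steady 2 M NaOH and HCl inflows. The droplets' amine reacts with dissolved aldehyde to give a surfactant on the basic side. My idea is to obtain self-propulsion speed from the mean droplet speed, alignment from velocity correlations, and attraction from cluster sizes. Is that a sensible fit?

Measure the background before fitting. Passive droplets in a shared vortex have both speed and correlated velocities, so your model could report propulsion and alignment where neither exists. This is a real risk: there is an amine and aldehyde emulsion in which those inflows create a vortex pair even though a precursor has been removed. Its clustering, however, needs the reaction product.

Collect three sets of velocity maps, using your normal formulation, amine-free droplets, and an aldehyde-free bath. Match the inflows and layer depth exactly, and average each map over 120 s. Compare vortex shape and speed, and extract cluster sizes as an independent measurement.

If the vortices remain in both controls and the maps agree, enter that field in the model as imposed advection. If the controls disagree, a precursor is itself affecting the motion, so resolve that before choosing a background. The product may still change the speed of an existing vortex, so extra speed need not mean self-propulsion. Give the model reaction-dependent terms only for features that are lost or substantially reduced in both controls.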